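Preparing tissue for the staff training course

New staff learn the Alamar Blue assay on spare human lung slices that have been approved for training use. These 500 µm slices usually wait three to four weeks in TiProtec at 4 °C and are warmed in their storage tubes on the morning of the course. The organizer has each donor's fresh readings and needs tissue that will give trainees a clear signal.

1. Leave out deferoxamine and LK 614, because over this interval these chelators can weaken metabolism roughly two- to fivefold.
2. Warm spare samples in their solution for three hours at 37 °C, then assay with Alamar Blue for two hours. Live/dead staining would miss the loss.
3. Judge batches by 100 × (stored − blank) / (fresh − blank), which accounts for donor differences. Expect around half to remain.
4. Check both formulations once within a donor over the full interval, because the supporting evidence is limited.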